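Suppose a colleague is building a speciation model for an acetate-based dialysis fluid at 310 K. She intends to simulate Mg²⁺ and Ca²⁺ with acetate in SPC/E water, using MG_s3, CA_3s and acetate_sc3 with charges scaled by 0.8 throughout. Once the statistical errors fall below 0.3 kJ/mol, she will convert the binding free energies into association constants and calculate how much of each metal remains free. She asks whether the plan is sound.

The plan will overestimate free calcium. With these parameters, 0.8 underbinds Ca²⁺ but describes Mg²⁺ acceptably, falsely favoring Mg²⁺ by about 3 kJ/mol, or roughly threefold in the ratio of constants. Small statistical errors leave that bias intact. Using 0.85 for the calcium system and 0.8 for magnesium puts both within their experimental ranges, although 0.85 is fitted to a broad range and may not suit other models. She should make that change, check both standard binding free energies and their difference against experiment, and only then calculate the speciation.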